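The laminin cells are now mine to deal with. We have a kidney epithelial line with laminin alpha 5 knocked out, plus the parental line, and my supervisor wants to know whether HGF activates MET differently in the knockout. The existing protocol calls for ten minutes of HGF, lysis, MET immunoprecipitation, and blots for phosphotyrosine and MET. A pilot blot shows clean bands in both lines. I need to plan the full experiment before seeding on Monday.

HGF will reach only surface MET, whereas my antibody will collect MET from the whole cell. Losing a matrix protein can shift the surface fraction without touching the total. If that fraction falls, phospho/total will understate activation per accessible receptor, and if it rises, the ratio will overstate it. The essential addition is therefore a surface measurement.

1. For each line, I'll seed vehicle and HGF dishes, plus parallel dishes for labeling. Those used for normalization must stay unstimulated, since activation can internalize MET. Extra stimulated dishes can reveal movement during treatment.
2. From the immunoprecipitates, I'll calculate R as phosphotyrosine over precipitated MET, subtracting any vehicle signal.
3. I'll treat the intact parallel cultures with membrane-impermeable biotin, quench, lyse and collect on streptavidin.
4. S will be captured MET over captured transferrin receptor, and T will be MET in the input. I'll also probe surface CD44, because coreceptor availability could affect activation.
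5. I'll express R, S and T relative to the parental line within each experiment. The corrected value is R/S if T is unchanged, and R × T/S otherwise. I'll calculate it per replicate, then average.
6. My figure will show R, S and the corrected value together.

To trust S, I need no signal when biotin is omitted, no cytosolic protein on the beads, and steady transferrin receptor across genotypes. If something shifts, I'll restore laminin alpha 5 and see whether both surface abundance and activation reverse. Reconstituting receptor and coreceptor in unrelated cells, with and without the laminin, would test the need for tissue-specific factors. I'll also score cell scattering, since output may track uncorrected phosphorylation.

This index assumes phosphorylation scales with the starting surface pool, and it cannot establish direct regulation. It rests on sparse evidence from another receptor, so I must measure whether MET moves at all. Equal surface fractions would leave my answer unchanged.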